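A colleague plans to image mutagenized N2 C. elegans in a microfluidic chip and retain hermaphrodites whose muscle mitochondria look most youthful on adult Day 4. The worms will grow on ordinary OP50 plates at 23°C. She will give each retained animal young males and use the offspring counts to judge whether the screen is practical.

Low counts could make her abandon a workable screen, because mating alone understates what these aging mothers can produce. Although FUdR normally prevents hatching, a temporary dose increases progeny from Day 4 crosses. She should try 25 µM from 48 to 72 hours after egg preparation, wash the worms onto seeded plates lacking drug, and add Day 1 males after imaging. A pilot should compare viable offspring from individually mated treated and untreated animals, equally handled and well fed. If she needs more young and treatment clearly supplies them, she should include it.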